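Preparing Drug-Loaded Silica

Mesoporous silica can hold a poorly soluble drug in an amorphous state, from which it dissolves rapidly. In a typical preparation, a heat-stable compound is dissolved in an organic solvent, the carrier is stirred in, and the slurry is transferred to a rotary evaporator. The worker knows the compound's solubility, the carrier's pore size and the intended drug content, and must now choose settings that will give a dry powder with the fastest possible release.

The usual first choice is a 40 °C bath and a vacuum, followed by another solvent or less drug if release proves poor. Yet cool evaporation may itself be responsible. The solution probably saturates early, allowing crystals to form before adsorption is complete, and the penalty can exceed that of a mediocre solvent.

Instead, vent the apparatus, rotate at about 50 rpm and evaporate a good solvent at its atmospheric boiling point. For fenofibrate, use ethyl acetate at 77 °C. Pressure governs the boiling temperature, so extra bath heat under vacuum cannot achieve this. After the visible liquid disappears, apply less than 10 mbar for 30 minutes and measure residual solvent.

Assess fresh and aged material by calorimetry, X-ray diffraction and a two-hour non-sink dissolution test, and only afterwards consider reducing the loading. Experience is limited to fenofibrate on one silica at laboratory scale, so confirm the advantage for other compounds by preparing hot and cool batches. Heat-sensitive drugs require a lower-boiling solvent or the highest temperature they can withstand.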